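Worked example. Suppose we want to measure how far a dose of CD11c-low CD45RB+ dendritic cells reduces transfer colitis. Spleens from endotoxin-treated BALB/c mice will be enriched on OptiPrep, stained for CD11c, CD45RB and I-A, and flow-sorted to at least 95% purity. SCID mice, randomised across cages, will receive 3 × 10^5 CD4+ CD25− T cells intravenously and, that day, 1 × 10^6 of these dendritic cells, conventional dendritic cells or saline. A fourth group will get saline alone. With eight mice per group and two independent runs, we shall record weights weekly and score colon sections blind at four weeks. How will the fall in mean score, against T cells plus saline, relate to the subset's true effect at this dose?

Let's imagine we get the wrong answer with healthy saline mice, good colitis in the T cell group and a clean purity check. What could have slipped through? The sort is the place to look, because reanalysis only tells us that cells fall inside our gate.

First, we might have transferred regulatory T cells. Our 5% allowance is 50,000 cells, and that many Tregs against 300,000 effectors could protect. But nearly every contaminant would have to be a Treg. We enrich for low-density cells and select for CD11c and I-A, both of which disfavour mouse T cells, so a rough expectation is hundreds to a thousand. That is unlikely to do much in four weeks.

Second, anti-CD45RB can promote tolerance, and it rides in on our cells. At roughly 100,000 antibodies per cell, we inject about 25 ng, thousands of times below usual treatment doses. We can dismiss that.

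Third, endotoxin-activated B cells or plasmablasts could share our gate. This is the more plausible impurity, and a CD19 and CD138 stain on an aliquot would size it. However, they would have to be numerous and strongly suppressive to account for the protection, and nothing given indicates that.

So we should expect the fall in mean score to be a fair estimate, within sampling error, of the effect of a million cells of this subset, as defined by our gate, on colitis at four weeks. The conventional dendritic cell group then tells us whether that effect is particular to the subset.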